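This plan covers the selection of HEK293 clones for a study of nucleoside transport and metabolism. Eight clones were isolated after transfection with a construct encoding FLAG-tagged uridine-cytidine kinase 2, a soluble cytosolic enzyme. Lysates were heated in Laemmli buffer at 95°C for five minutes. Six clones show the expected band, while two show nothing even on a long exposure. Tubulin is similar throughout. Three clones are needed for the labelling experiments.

We will take the blot at face value. Sample temperature becomes a concern when the target is a very hydrophobic, multipass membrane protein, which can disappear after treatment even at 37°C and needs a room-temperature aliquot before being scored negative. The tagged protein here is a soluble enzyme, so ordinary heating in SDS is appropriate and no unheated repeat is needed. We will record the two blank clones as having no detectable expression, normalise the other bands to tubulin on an unsaturated exposure, and expand three clones with similar levels.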